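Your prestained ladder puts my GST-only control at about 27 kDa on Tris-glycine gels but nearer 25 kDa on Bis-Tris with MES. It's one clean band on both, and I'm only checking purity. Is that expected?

Yes, that's expected. The dyes on prestained markers make them migrate differently in different buffer systems, and GST, at about 26 kDa, fits both readings. One clean band on each gel is what you want for a purity check, so go ahead and use it. When quoting a size, use the ladder's chart for that gel and buffer, or run an unstained ladder if you need a closer estimate.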